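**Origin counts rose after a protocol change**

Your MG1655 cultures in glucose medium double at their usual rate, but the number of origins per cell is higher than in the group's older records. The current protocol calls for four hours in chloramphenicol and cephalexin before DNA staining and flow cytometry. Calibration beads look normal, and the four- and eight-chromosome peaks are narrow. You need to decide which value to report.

**Likely cause.** Check whether the older protocol used rifampicin. Although chloramphenicol halts translation almost at once, it lets initiation go on longer. Cells near initiation move from four origins to eight, which can inflate the mean by about a quarter. Those extra rounds finish, so the peaks stay narrow and further incubation will not help.

**Remedy.** Repeat on exponential cells, adding 300 µg/ml rifampicin together with 36 µg/ml cephalexin. Allow about four hours and confirm that the histogram has settled into discrete peaks. Multiply each chromosome number by its fraction of cells, sum the products and report that value.

**Confirmation.** Not every laboratory sees the same drug difference. Split one culture between rifampicin and 200 µg/ml chloramphenicol, with cephalexin in both, and take the ratio of the means.

**Existing records.** Relabel the recent values as chromosomes per cell after chloramphenicol runout. With division blocked and forks finished, they are upper bounds on origins. Do not pool them with rifampicin counts.

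**Exception.** Rifampicin may not act instantly, and hyperactive or strongly overproduced DnaA can invalidate its counts.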